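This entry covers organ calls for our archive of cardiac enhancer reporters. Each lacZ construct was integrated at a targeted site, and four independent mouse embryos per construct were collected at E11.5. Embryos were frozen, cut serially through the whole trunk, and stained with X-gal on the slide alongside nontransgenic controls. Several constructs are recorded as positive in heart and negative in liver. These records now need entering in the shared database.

A hasty report that downgraded these liver negatives to provisional would understate the evidence. That caution belongs to embryos scored intact, where liver stain can be missed, probably because of the organ's own colour and its position under the heart. Such embryos need xylene-free embedding and sectioning. This archive was scored on serial sections, which already expose the inside of the liver, so follow the ordinary routine.

1. Check the nontransgenic slides, because background colour must not count as reporter activity.
2. Accept a positive when blue product lies within the organ's cells on at least two sections, because an isolated speck may be debris.
3. Accept the liver negatives as recorded. Nothing overlies the tissue, and the blue heart in the same embryo shows that the staining worked.
4. Require two independent embryos to agree, as is conventional for targeted integration, because one embryo may be atypical.
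5. Enter positive/scorable counts and state that sections were examined, so that readers know what supports each call. No further histology is needed.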